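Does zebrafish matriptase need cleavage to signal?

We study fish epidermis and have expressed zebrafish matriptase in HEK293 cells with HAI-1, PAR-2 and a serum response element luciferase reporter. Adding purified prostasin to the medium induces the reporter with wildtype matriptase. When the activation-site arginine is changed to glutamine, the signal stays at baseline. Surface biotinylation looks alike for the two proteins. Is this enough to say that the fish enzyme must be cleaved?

Not yet. Soluble prostasin can stimulate wildtype matriptase while leaving a functional, zymogen-locked mutant silent. The equivalent mammalian mutant, R614Q, signals about as well as wildtype once prostasin is coexpressed on the membrane. The weakly active zymogen probably needs its partner close by, and neither your wildtype control nor biotinylation tests for that.

Repeat the assay without added protein. For each well of a 24-well plate, cotransfect 100 ng of plasmid encoding full-length, active prostasin with its anchoring signal intact. Include 100 ng each of matriptase, HAI-1 and PAR-2 plasmids, 50 ng of firefly reporter and 20 ng of Renilla. Change the medium at 18 and 48 hours, serum-starve overnight and read.

Test wildtype, mutant, catalytically dead and no matriptase against active, inactive and no prostasin. Divide each firefly/Renilla ratio by the no-matriptase ratio for that prostasin condition. If your mutant signals only with active prostasin, cleavage is dispensable in this assay.

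The evidence comes from one overexpressed mammalian mutant, so run soluble protein in parallel wells to see whether the fish enzyme behaves similarly.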